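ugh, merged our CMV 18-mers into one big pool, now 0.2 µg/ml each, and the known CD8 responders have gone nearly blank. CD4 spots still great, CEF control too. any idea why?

My best bet is that 0.2 µg/ml is too little 18-mer for CD8 cells, which can need about ten times as much as CD4 cells. Long peptides need trimming or cross-presentation to load class I, which is inefficient, whereas class II can bind them directly. CEF consists of optimal short epitopes, so it shows that your CD8 cells work without testing that step.

Pooling could also be causing competition for processing or HLA binding, especially if the concentration per peptide hasn't changed. Less likely, the relevant peptides were omitted or precipitated during mixing.

Run two known responders on one plate, with DMSO matched and below 0.5%:

- Test the known 18-mer or original small pool at 0.2, 1, 3 and 5 µg/ml each. If it fails at 0.2 and recovers higher up, dose is the problem.
- Test the big pool at the same doses, as far as DMSO allows. If it does worse at equal doses, suspect competition or peptide loss.
- Spike the known 18-mer into the big pool at a dose that works alone. Rescue suggests it was missing or too dilute, so remake the pool.
- Include the optimal short epitope at 1 µg/ml to confirm the response is still there.

You'll probably end up near 3 µg/ml each, using subpools of 20 to 50 if DMSO or competition is limiting. Keep separate low-dose wells for CD4 responses until you've titrated those too, as their counts may fall at the CD8 dose. If CD8 responses stay weak, use a separate pool of optimal CD8 epitopes.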